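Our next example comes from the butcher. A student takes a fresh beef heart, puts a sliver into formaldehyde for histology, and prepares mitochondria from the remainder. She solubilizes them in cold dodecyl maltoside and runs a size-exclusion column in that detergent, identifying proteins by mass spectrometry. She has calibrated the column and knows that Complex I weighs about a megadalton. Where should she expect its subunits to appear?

She should expect them early and together. You may remember that Complex I, which faces the matrix, can run largely as monomers when fixed cells are extracted in SDS. In that setting survival depends on covalent links, and you must verify them for each compartment.

But look at her sample. Only the histology sliver was fixed, and her mild detergent leaves the complex folded and assembled. So she takes one megadalton, allows extra for bound detergent and lipid, reads the volume from her calibration, and confirms that the subunits share a peak there.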